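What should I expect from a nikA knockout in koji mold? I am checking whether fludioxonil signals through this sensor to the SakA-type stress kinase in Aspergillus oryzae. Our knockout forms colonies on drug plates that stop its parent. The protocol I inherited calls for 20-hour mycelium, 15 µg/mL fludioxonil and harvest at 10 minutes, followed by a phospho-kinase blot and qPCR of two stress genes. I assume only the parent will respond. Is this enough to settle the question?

Your knockout may well respond, although probably less strongly than the parent. Far above the concentration needed to inhibit growth, fludioxonil can reach this pathway without NikA. With only that dose, you might dismiss a sensor that is essential for signaling at lower ones.

Start by measuring the parent's radial growth over a range of concentrations. Find the IC90, at which growth is down by 90%, and express treatments as multiples of it. Should it be around 0.1 µg/mL, your protocol uses 150 times the IC90. Allow for plates being an imperfect guide to submerged mycelium.

Next comes the essential experiment. Give parent and knockout vehicle and about 1, 10 and 100 times the IC90. My prediction would be no knockout induction at the first two doses and partial induction at the last. Settle your question at the lowest doses that convincingly activate the parent, and name the dependent range in your conclusion.

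Keep both readouts. Compare each strain with its own vehicle sample and also with untreated parent. A sensor knockout can have high resting phosphorylation with ordinary transcript levels, so a dark band alone does not show induction. Wherever the knockout is flat, an osmotic shock control will tell you whether its pathway is still functional.

If the top dose does activate it, treat deletions of the response regulator SskA and of the kinase at that dose. Losing induction in both points to an input at or above SskA. Test their growth separately, as such strains can remain drug-sensitive despite losing the transcriptional response.

Do not treat a hundredfold as a fixed cutoff. Support for it is narrow, the bypass mechanism is unknown, and under some conditions even a high dose may still need NikA. Run the series under your own protocol, and rerun it whenever mycelial age, medium or harvest time changes.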